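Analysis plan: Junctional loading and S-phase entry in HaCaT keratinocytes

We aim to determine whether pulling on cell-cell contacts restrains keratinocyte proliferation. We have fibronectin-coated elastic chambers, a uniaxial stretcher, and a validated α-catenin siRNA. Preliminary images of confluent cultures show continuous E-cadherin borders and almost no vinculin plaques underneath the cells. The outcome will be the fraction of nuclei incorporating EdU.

**Rationale.** Membrane strain loads matrix adhesions as well as junctions. It can therefore activate focal adhesion kinase (FAK), whose growth signal may cancel junctional inhibition. Our vinculin images cannot rule this out, so the primary comparison will be made under FAK inhibition.

**Procedure.**

1. We will assign matched static and stretched chambers to vehicle, inhibitor, inhibitor with control siRNA, and inhibitor with α-catenin siRNA. Knockdown is tested under inhibition because an effect must be exposed before it can be abolished.
2. Cells will grow at confluent density for about 40 hours in DMEM with 10% serum and normal calcium.
3. Starting from 10 µM PF-573228, we will select the lowest dose that blocks stretch-induced FAK phosphorylation while preserving attachment and measurable proliferation. Static and stretched chambers will receive it from two hours before loading until fixation.
4. We will hold 20% strain for six hours, then add 10 µM EdU for two further hours without releasing it.
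5. Parallel chambers will be imaged basally for FAK pTyr925, which should rise with stretch in vehicle only.

**Analysis.** Within each group and experiment, R is the stretched EdU-positive fraction divided by the matched static fraction. Across at least four independent experiments, we will compare log R for inhibitor versus vehicle, and for α-catenin versus control siRNA. Masking predicts R near one with vehicle, below one with inhibitor alone or with control siRNA, and near one after α-catenin depletion. If neither FAK nor EdU responds, we will check strain transmission.

**Corroboration.** We will activate RhoA without stretch and verify that vinculin accumulates at junctions rather than matrix adhesions. Growth inhibition should vanish in isolated cells or at about 40 µM calcium, although partial knockdown may spare it. Blebbistatin controls will last about eight hours to avoid nuclear fragmentation.

**Limits.** Support for masking is limited and varies among laboratories, and this design does not measure junctional force. We will test for effects in either direction and confirm them with an independent means of blocking FAK.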